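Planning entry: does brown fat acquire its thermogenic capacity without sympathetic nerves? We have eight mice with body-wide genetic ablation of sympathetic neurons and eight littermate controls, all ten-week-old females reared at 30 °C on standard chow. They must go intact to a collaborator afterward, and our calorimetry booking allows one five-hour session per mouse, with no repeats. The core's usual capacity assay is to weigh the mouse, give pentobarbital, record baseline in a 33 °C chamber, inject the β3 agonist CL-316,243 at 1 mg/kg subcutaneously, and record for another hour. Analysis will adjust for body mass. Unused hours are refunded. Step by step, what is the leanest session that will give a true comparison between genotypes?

A smaller rise in oxygen consumption in the ablated mice would be read as missing thermogenic capacity, so the session must exclude other causes of a small rise. Different cold histories are unlikely, because rearing at 30 °C minimizes thermal demand in both groups. Age, sex and diet are matched, and mass enters the analysis. CL-316,243 acts directly on adipocytes, so it needs no nerve endings, and a near-maximal dose largely removes differences in receptor sensitivity.

Pentobarbital is harder to dismiss. It depresses the circulation, and mice lacking sympathetic neurons throughout the body have little reflex defense against falling blood pressure. Poor perfusion could slow subcutaneous absorption and restrict oxygen delivery to brown fat, making competent tissue look deficient in only one genotype. A 33 °C chamber protects temperature but not pressure. Failure to recover would also cost animals promised to the collaborator.

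Anesthesia mainly suppresses movement and handling stress, and a selective β3 agonist can be given without it. Injection stress may itself differ between genotypes, but it largely fades within an hour, whereas the drug acts for several. Reading quiet intervals in the second hour therefore makes a separate saline period unnecessary. Awake mice need about two hours to settle and provide a baseline, at their accustomed 30 °C to limit heat loading. White fat also contributes, so the result is whole-animal β3-responsive capacity, an index of brown fat function.

Run four hours per mouse, awake at 30 °C, without pentobarbital. Weigh, allow 90 minutes to settle, record 30 minutes of baseline, inject CL-316,243 at 1 mg/kg subcutaneously, and record for two hours. Compare the mass-adjusted rise in oxygen consumption, using quiet intervals from baseline and the final hour. Anesthetic bias is an unproven risk, but too plausible to accept in an unrepeatable measurement.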